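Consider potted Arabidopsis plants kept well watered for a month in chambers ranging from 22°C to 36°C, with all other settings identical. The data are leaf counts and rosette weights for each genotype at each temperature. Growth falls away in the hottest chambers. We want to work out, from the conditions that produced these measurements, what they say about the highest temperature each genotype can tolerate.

Conventionally, one fixes relative humidity near 60%, but this confounds heat with drying. Saturation vapor pressure at T °C is e = 0.6108 × exp[17.27T/(T + 237.3)] kPa, and evaporative demand follows the deficit e × (1 − RH/100). At RH = 60, that deficit climbs from 1.1 kPa at 22°C to 2.4 at 36°C, plausibly outrunning even well-watered roots. Restoring 1.2 kPa requires RH = 100 × (1 − 1.2/5.94), or about 80%.

Hence, above 32°C, maintain at least 80%, which permits vegetative growth near 36°C. The threshold and mechanism remain provisional, so compare humidities before declaring a limit.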